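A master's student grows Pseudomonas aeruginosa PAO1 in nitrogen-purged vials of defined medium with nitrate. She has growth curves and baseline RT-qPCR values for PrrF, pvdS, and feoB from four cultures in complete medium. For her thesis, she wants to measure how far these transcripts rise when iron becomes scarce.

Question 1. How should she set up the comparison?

Keep 5 µM Fe(II) and 1 mM calcium in both arms, and give one 10 µM calprotectin, an Fe(II)-binding protein, and the other equal buffer. She should start metal-replete cells at OD600 0.05 and collect RNA after about 8 hours at 37°C. Treated cells should multiply and strongly induce PrrF and pvdS.

Question 2. Would an iron-free recipe serve, provided that growth and cellular iron both dropped?

No, because neither drop demonstrates a transcriptional response. During nitrate respiration, omission almost halts growth yet leaves PrrF and pvdS near baseline. The cells may be too deprived to react, so pre-starving them is unlikely to rescue the experiment.

Question 3. What should she verify before trusting her numbers?

Findings differ between laboratories, so she should pilot 0, 10, and 20 µM protein and keep the smallest dose that raises PrrF with viable counts still increasing. Induction of feoB and phuR adds support. She should also measure znuA and mntH2, since calprotectin withholds other metals as well.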